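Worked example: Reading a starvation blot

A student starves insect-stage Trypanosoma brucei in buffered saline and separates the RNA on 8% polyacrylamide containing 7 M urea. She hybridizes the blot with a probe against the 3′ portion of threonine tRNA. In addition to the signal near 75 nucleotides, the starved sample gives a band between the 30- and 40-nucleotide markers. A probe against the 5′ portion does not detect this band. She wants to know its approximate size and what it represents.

Most people would first read the size from the ladder, and here that is the right approach. Plot the logarithm of marker length against distance migrated, then interpolate between the markers flanking the band. A value in the upper thirties, together with detection by the 3′ probe alone, identifies a 3′ half of the tRNA.

Reading length from position becomes unsafe when two nearly full-length forms lie close together. Under these same gel conditions, threonine tRNA from starved T. brucei runs slightly above the intact molecule when it lacks its three-nucleotide CCA tail. Residual folding may outweigh the roughly 4% loss of length, although the cause is unsettled. Such neighbouring bands must be assigned by testing their 3′ ends.

The student's band, however, lies at about half the length of the parent molecule. A slight mobility anomaly cannot account for that gap, and her question does not depend on resolving three nucleotides. She needs no end test, and can report a 3′ half with its approximate size from the ladder.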